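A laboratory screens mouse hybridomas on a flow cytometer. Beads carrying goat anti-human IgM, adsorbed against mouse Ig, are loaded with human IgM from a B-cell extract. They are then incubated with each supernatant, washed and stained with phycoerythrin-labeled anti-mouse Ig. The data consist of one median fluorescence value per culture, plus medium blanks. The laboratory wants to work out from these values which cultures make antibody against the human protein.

Fluorescence counts mouse antibody however it reached the bead. Below saturation, we can write approximately:

F = B + aG + b(M + X).

Here B is background, G and M are antigen-bound mouse IgG and IgM, X is mouse IgM held by the goat antibody, and a and b are detection efficiencies.

Subtracting the blank removes only B. Adsorption need not remove X, because a mostly IgG adsorbent can leave antibodies to shared μ-chain epitopes. Thus F can be large when G and M are both zero.

To eliminate X, set b to zero by staining parallel beads with fluorescent protein G, which ignores IgM. These beads must carry F(ab')2 capture antibody, or protein G will bind the goat IgG itself. Now:

F′ = B′ + a′G.

Because a′ may be small for some clones, retain the original stain and isotype its hits. Advance IgG cultures whose signal requires extract, and confirm them on purified antigen. Since M vanished along with X, assess IgM cultures on directly coupled antigen.

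Evidence on the size of X is sparse, and antisera differ. Measure it for each lot using irrelevant mouse IgM without extract, on coated and uncoated beads.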